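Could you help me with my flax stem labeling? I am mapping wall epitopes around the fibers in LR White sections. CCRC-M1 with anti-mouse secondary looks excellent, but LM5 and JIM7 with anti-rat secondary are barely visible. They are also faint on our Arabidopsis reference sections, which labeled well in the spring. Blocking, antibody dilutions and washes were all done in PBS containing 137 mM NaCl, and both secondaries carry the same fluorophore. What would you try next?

Test a fresh anti-rat secondary, and keep your PBS. Weak LM and JIM labeling beside strong CCRC labeling can arise when the whole panel is processed in the 500 mM NaCl buffer common in CCRC protocols. Your solutions contain 137 mM, an ordinary concentration for these antibodies, so that explanation does not apply. Two rat primaries have faded together on proven tissue, which makes their shared secondary the leading suspect.

1. Check the vial's label, age and storage history. Confirm that it recognizes the immunoglobulin classes of both primaries, and compare your dilution with the one used in the spring.
2. Cut adjacent sections from the Arabidopsis reference block, with enough for replicates of LM5 and JIM7.
3. Block, apply the primaries and wash in PBS exactly as before.
4. Give half the sections the current secondary and half a fresh or recently verified one. Include a no-primary control for each secondary.
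5. Run a CCRC-M1 slide alongside to confirm that general handling and imaging are still sound.
6. Photograph the old and new secondary treatments in one session at the same exposure.

If the replacement restores wall labeling and its no-primary control stays dark, discard the old vial and repeat the flax series. If both secondaries give weak signal, try new aliquots of LM5 and JIM7, and review how they were stored and diluted. Primaries kept in the same box can suffer the same mishap.

Interpret the flax only once the reference sections are bright again. Any walls that remain faint then have few accessible epitopes for that probe. This does not by itself establish that pectin is scarce, because other wall components can mask an epitope, and JIM7 binding also depends on methyl esterification.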